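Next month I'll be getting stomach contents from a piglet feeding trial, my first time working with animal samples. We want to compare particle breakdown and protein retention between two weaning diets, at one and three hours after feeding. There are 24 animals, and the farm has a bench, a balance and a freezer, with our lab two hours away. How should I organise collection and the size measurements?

I'd weigh and split everything at the farm, freeze the protein portions, and bring the sizing portions back chilled, because freezing alters particle structure. Assuming terminal sampling, you have six piglets per diet per time. Balance litter and weight across groups, stagger feeding by 15 to 20 minutes in mixed order, and record each animal's actual intake after a consistent fast.

Immediately after euthanasia, clamp the oesophagus and pylorus, remove the stomach, and weigh it full and empty. Photograph the contents and measure pH before mixing. Fold gently, then take weighed portions, roughly 20 to 30 g for sizing and two of 10 g for dry matter and nitrogen. Three-hour stomachs may hold little, so set priorities beforehand. Bring a portable pH meter, labelled pots and plenty of ice.

Chilling only slows pepsin, so sieve the same day if possible, with similar delays for all groups. Wet sieve through 2, 1, 0.5 and 0.25 mm using a fixed gentle rinse, dry each fraction, and estimate fines and solubles by difference. Sieve both soaked feeds as baselines. If you must freeze, first compare fresh and frozen splits.

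Calculate retention as total stomach nitrogen divided by nitrogen eaten, remembering that secretions contribute some. For hydrolysis measurements, stop pepsin in a separate portion by raising it to pH 8 before freezing. Rehearse on an abattoir stomach first.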